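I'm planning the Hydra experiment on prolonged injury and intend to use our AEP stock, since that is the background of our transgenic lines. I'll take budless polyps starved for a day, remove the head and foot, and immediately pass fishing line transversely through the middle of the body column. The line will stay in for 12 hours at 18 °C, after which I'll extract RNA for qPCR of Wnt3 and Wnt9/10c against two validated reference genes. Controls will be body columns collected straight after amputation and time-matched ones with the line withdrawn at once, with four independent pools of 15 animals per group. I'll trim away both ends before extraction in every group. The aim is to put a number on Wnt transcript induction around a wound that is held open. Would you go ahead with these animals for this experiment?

Removing the head and foot does more than give you a uniform piece of tissue. It removes the head's inhibitory influence, which should make a lasting Wnt response at the puncture easier to see, and it creates two regenerating ends that can express Wnt themselves. Those ends could easily swamp your signal, but you trim them from every group, and the time-matched controls share any influence they have on the middle. Trimming makes fresh wounds too, though with extraction following directly there should be little time for new transcription.

The line also presses on the tissue and may let fluid leak from the gastric cavity, changing how the body wall stretches. Either could influence Wnt expression. That would complicate a claim about which signal drives induction, but both are part of holding a wound open this way. Withdrawing the line at once controls for the initial puncture, and I would not expect ordinary clean monofilament to contribute much chemically over 12 hours.

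As for the animals, AEP readily makes gonads, and a polyp producing eggs or sperm would contribute a different mixture of cells to the RNA. Nothing you describe suggests a sexual culture, though, and one day without food is unlikely to produce one. Using budless polyps removes the more direct problem of a bud's own Wnt organizer. You are also using the background stock, so there is no reporter or other construct to perturb the pathway. Strains may differ in the size and timing of their response, but I see no reason to expect AEP to lack it, and a number measured in AEP is the one most useful for your later transgenic work.

Wnt transcripts may be barely detectable in the freshly cut body columns, which would make a fold change against them unstable. Your time-matched group is the more relevant comparison anyway, and if it also falls below the quantifiable range, report the induction as a lower bound.

Yes, I would go ahead with the AEP stock and the design as written. I am fairly confident it will measure what you intend.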